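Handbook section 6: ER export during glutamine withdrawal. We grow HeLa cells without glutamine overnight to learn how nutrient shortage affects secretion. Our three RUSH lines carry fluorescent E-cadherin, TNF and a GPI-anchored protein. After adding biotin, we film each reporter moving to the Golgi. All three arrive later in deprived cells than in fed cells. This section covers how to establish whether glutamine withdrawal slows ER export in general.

1. Count the three lines as one kind of evidence. Each arrival time includes biotin uptake and unhooking from streptavidin. If withdrawal slows either, all three will be late even with normal export.

2. Add a different release mechanism. Use a fluorescent secretory cargo fused to self-aggregating mutant FKBP, dispersed with 50 µM synthetic FKBP ligand (SLF). Give every trigger in the cells' own medium to avoid refeeding them.

3. Add an endogenous cargo that needs no release, such as ERGIC-53 SNAP-tagged at its native locus. After long starvation, both added assays can look normal while RUSH stays delayed.

4. Run every assay on fed cells and after 2 and 24 hours of withdrawal. The early point checks whether each assay detects slowing. The late point tests for recovery, which cannot be assumed for this treatment.

5. Measure released cargo within a Golgi marker mask, because starvation can fragment the organelle. Record intensity G about every minute until it peaks. Fit (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt), adding a lag if the residuals require one. The half-time is ln(2)/k.

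6. Image ERGIC-53 every few seconds under inclined illumination. Align new peripheral puncta at their appearance and compare initial intensity slopes. Treat these as a proxy, because the protein also recycles.

7. Begin with about 20 cells per condition and three independent experiments. Report deprived-to-fed ratios with confidence intervals for each assay, since pooling hides disagreement.

8. Claim general slowing only if all three mechanisms show it. COPII levels and exit-site counts cannot confirm it, as both can fall while transport recovers.

9. If only RUSH slows, report a cargo-specific or assay-specific effect. Two sensible but untested checks are raising biotin until the kinetics plateau in each condition and putting one cargo in both release systems. A delay that follows the release system suggests an artefact.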